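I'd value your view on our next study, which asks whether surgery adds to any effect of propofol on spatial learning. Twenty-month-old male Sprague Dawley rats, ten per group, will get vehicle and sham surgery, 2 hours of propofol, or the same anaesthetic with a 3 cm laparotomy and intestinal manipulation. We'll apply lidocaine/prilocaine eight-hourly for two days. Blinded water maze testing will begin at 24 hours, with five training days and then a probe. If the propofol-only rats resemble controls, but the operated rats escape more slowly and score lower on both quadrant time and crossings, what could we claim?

Escape time and crossings depend partly on swimming speed, whereas quadrant time mainly reflects where a rat chooses to search. Could sore or drowsy rats simply be slow? Propofol wears off within hours, and your propofol-only group shares that exposure. Wound pain might lengthen early escapes, which your tracked speeds would show, but it should have largely eased by the probe, about six days after surgery. Besides, a slow rat that remembers still favours the right quadrant.

So you could claim that surgery under propofol impairs early postoperative spatial learning and memory in aged male rats, while propofol alone had no detectable effect. Base that on directly comparing the two propofol groups.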